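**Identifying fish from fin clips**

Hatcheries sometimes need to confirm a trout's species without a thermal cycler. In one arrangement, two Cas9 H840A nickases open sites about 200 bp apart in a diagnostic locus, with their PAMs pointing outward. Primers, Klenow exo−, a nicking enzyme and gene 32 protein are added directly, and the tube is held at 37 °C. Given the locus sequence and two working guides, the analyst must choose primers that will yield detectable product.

Build each primer in three sections. The 5′ tail supplies the nicking site. The middle complements the released non-target strand across protospacer positions 16 to 1, counting from the PAM-distal end. The 3′ overhang carries on along that strand toward the other site.

Spend your design effort on the overhang. Enter it alone into a nearest-neighbor calculator and add bases until its melting temperature exceeds 50 °C. Expect to need 15–25 bases, with AT-rich DNA at the longer end. The middle section is forgiving, and 40–56 °C is adequate there.

This unequal treatment reflects what happens in the first round. Klenow appears unable to push the distant Cas9 off the DNA, so its product stops before the distant flap sequence. The returning primer can hold that product only by its overhang, while gene 32 protein loosens the pairing. A primer with an excellent overall Tm but a stubby overhang may thus support only linear copying.

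The cutoff is a working rule, and the obstruction has been deduced from it. Test a range of overhang lengths if you change enzymes or temperature.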